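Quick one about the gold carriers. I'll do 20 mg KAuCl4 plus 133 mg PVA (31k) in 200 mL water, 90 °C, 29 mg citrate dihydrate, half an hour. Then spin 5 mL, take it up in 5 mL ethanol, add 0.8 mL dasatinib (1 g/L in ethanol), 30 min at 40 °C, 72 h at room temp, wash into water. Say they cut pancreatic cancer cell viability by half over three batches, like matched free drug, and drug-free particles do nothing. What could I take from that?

The drug-free particles doing nothing argues against toxicity from the gold, PVA or leftover solvent, provided they went through the same steps. That leaves dasatinib as the source of the effect, and three batches show that the preparation is repeatable.

Could unbound drug simply be carried through? Your loading mix is roughly 0.14 mg/mL, and it is nearly all ethanol, so the excess should stay dissolved and leave with the supernatant when you pellet the particles. Each wash then dilutes the remainder by roughly tens of times, so a few washes leave little behind. Base the matched dose on the drug retained after washing, since most of the 0.8 mg won't stay on roughly 0.26 mg of gold.

Equal viability fits either release into the medium or release after uptake, and at one dose it doesn't establish equal IC50 values. You could conclude that the particles reproducibly carry active dasatinib and work about as well as free drug at that dose, with no detectable carrier toxicity and no potency advantage shown.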